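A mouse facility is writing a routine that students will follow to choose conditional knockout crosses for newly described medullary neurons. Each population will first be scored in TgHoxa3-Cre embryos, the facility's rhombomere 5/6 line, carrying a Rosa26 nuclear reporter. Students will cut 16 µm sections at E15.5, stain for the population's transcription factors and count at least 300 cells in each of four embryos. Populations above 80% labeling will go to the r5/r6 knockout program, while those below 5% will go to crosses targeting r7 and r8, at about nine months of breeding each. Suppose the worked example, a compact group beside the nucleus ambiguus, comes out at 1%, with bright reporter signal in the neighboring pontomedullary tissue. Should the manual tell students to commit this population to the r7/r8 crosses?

Your 1% is unlikely to be a counting accident. With at least 1,200 cells across four embryos, it is far from either threshold in any way that sampling would affect, particularly the 80% one. A nuclear reporter is easy to match to transcription factor staining in 16 µm sections, and the bright neighboring tissue argues against failed detection. Nor does it matter if Cre has switched off by E15.5, because recombination is permanent and inherited.

What the reporter records, though, is whether a cell's ancestors made enough Cre to recombine it. A dark cell carries no information about which other rhombomere it came from. Your rule turns that absence into an r7/r8 assignment, so we need to ask what else would be dark.

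One possibility is an r5/r6 population that the transgene misses. A transgene's activity depends on its enhancer and insertion site, and calling it an r5/r6 line does not establish that it covers all of r6 or every dorsoventral progenitor domain. Bright pontomedullary tissue shows that it works in those neighbors, which may have quite different progenitors. Random mosaicism would hardly give 1% consistently, but a systematic gap could. I don't know that your line has one, but nothing you describe excludes it.

Another possibility is migration from further forward. Facial motor neurons, for example, arise in r4 and settle in r6 territory, so position at E15.5 is not proof of birthplace. A location beside the nucleus ambiguus does make r7/r8 plausible, perhaps the most likely origin, but the rostral end of that nucleus is close to the territory where these alternatives matter. More embryos from the same cross would not distinguish them, and a wrong assignment costs nine months.

So I would not have the manual commit this population on that result, and I'm confident of that even though r7/r8 may prove correct. Have students record anything below 5% as "not labeled by TgHoxa3-Cre, origin unassigned." Then require positive labeling in a single reporter cross with the intended r7/r8 driver, with its anterior boundary verified in those embryos, before starting the knockout breeding.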